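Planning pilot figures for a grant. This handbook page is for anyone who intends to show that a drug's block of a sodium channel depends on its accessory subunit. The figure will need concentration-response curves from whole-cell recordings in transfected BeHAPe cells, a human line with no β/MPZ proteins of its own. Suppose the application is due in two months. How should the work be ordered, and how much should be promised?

1. Make conditioned medium first, since it takes over a week. Culture BeHAPe cells in IMDM with 10% fetal calf serum until a week past confluence, then filter the medium (0.22 µm) and store it cold.

2. Use it to wash, resuspend and replate. It keeps the cells smooth, whereas routine resuspension in fresh medium produces blebbed, unrecordable cells and therefore no curves.

3. Keep pipetting gentle, because shear very probably encourages blebs as well.

4. Promise one focused drug comparison, because this line yields recordings slowly even when prepared well.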